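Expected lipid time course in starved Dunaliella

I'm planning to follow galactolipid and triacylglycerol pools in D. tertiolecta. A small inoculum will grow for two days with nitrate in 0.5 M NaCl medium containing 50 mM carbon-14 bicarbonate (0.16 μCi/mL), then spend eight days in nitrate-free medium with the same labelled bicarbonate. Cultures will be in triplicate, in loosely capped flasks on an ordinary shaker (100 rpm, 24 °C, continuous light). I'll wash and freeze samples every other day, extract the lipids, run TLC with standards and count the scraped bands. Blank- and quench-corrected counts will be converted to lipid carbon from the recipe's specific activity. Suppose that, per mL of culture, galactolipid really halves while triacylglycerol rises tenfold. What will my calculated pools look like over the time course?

Your conversion assumes that lipid carbon has the specific activity of the recipe. Bicarbonate labelling was developed for short incubations in sealed bottles, where that activity holds steady, so it is fair to ask whether ten days under a loose cap lets in too much unlabelled CO₂.

Seawater has only about 2 mM inorganic carbon, whereas you have 50 mM. Some will escape as CO₂ while the medium turns alkaline, but that removes labelled and unlabelled carbon almost equally. Only incoming carbon dilutes the label. Air holds about 17 µmol of CO₂ per litre, so adding just 1 mM to a 50 mL culture takes all the CO₂ in about three litres. As a rough estimate, a loosely capped, unsparged flask might admit a few tenths of a millimolar to 1 mM daily. Against a remaining pool of perhaps 30–40 mM, that means about 5–20% dilution by day eight, and less in lipid made earlier or from stored labelled starch. Hiding a tenfold rise would take around 90% dilution. You can check the drift by measuring counts per unit of inorganic carbon in the final medium.

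The conversion also assumes that the starting cells are uniformly labelled. Roughly three or four doublings in two days would leave 6–12% of their carbon from the unlabelled inoculum. That makes the initial pools slightly low and could soften the apparent galactolipid decline, but it would not erase a halving.

Your calculated pools should therefore follow the real ones reasonably well. Per mL of culture, galactolipid should fall to about half its starting value and triacylglycerol should rise roughly tenfold, perhaps reading as eight- or ninefold if air exchange is generous. Absolute amounts may be modestly low, especially for late triacylglycerol, but the opposing trends should be clear.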